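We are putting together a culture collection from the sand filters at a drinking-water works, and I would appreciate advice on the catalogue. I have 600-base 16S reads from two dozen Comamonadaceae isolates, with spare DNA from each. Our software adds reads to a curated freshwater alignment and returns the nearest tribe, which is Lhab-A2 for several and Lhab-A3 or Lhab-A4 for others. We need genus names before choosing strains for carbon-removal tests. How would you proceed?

I would rebuild the reference alignment before naming anything. Close genera in this family are separated by a handful of bases, so small errors in a stored alignment can misplace the references themselves. Neither bootstrapping nor another algorithm will reveal that. In particular, Lhab-A2 seems to unite a *Limnohabitans* lineage, LimD, with a lineage near *Polaromonas*.

1. Collect references covering the diversity of each candidate tribe. Include almost complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other nearby genus. Leaving one out hides any references that belong with it.
2. Take out all gap characters, then align the references and your reads in one MAFFT run. This is the essential change. Correcting the entire alignment against predicted helices is an alternative.
3. Let the data determine the model, which might be GTR+Γ+I, and compute maximum likelihood and Bayesian trees.
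4. Rerun them on the stored alignment, and with all sequences shortened to your 600 bases. Rely on groups whose support survives the change in length after realignment.
5. Inspect each tribe. If its references form separate clades, record which one contains your isolate.
6. Examine any probe sites you cover. Within Lhab-A2, LimD has the R-BT065 and Rho-BAL47 targets, while the other lineage has neither. A missing R-BT065 target alone does not rule out *Limnohabitans*, because Lhab-A3 (LimA) lacks it too.
7. Sequence the more variable 16S–23S spacer from your spare DNA and compare its groupings with the tree, watching for operon copies that differ.
8. Enter a genus only where placement is stable and the available signatures agree. Otherwise, enter the family and tribe. Whether Lhab-A4 belongs to *Limnohabitans* remains open.

How often these labels mislead is unknown, and LimD was described without cultures, so let your own trees decide. Keep apparent duplicates for the carbon tests, since nearly identical strains can use different substrates.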